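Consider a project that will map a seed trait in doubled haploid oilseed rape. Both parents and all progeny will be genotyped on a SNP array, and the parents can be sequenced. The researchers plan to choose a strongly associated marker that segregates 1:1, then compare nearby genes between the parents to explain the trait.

Does that ratio show that both parents carry the region? No. At one known locus, clean segregation persists although an A duplicate has replaced the C segment.

What should be examined first? Search unfiltered calls for adjacent markers failing in one parent and about half the progeny. Score that block as present or absent, and compare trait values.

What follows if a block appears? Confirm replacement through relative read depth, about zero on C and two on A, and sequence both junctions. If it is confirmed, pursue both lost and duplicated genes.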